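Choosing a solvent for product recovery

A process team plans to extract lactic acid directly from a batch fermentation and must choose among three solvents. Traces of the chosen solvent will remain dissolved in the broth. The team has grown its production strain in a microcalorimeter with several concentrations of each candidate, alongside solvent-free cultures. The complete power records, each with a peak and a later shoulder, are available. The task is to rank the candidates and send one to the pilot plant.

A quick ranking by early growth rate could favor a solvent that stalls the end of the fermentation. Later metabolic phases have their own sensitivities, and even an unchanged initial rate may hide opposing shifts in maximal rate and nutrient affinity. A sound ranking needs both properties for every phase.

Express power P as a function of cumulative heat H, which stands for growth achieved and nutrient spent. Use the peak and shoulder to delimit adjoining phases. These are fitted individually, never summed, and H runs on across them. Discard transitions and stress-related tails.

The model is P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is the rate at saturation, H0 is the projected heat at depletion, and Hf is the half-saturation constant in joules. Add the heat equivalent of any appreciable inoculum to the leading H.

Locate a phase's maximum (Hm, Pm), and evaluate the following for trial values of s between 0.5 and 1:

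- H0 = Hm/s
- r0 = (Pm/Hm)·s/(2s − 1)
- Hf = Hm·(1 − s)²/[s(2s − 1)]

Select the least-squares solution, repeating for nearby choices of the maximum. Expect a residual standard deviation within roughly 1.5% of peak power and a first-phase initial slope of r0·H0/(H0 + Hf). Perturb the peak height and fitting window to test stability, especially for the shoulder. Distrust separate values of r0 and Hf when s approaches 0.5, and leave out phases that peak before half of H0.

Now place matching phases on a map with x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control, connecting rising concentrations. Distance from the control point (0.5, 0.5) measures the effect. Straight descent shows lost maximal rate, travel toward the origin shows lost affinity, horizontal travel shows compensation, and y above 0.5 shows stimulation.

Prefer the solvent whose worst-affected phase suffers least at the concentration expected in the broth. Tabulate both coordinates for all phases, labeling any IC50 by phase and quantity. The affinity is only descriptive, and the method's limited toxicity evidence concerns metals, so confirm the choice by measuring acid yield in a full fermentation.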